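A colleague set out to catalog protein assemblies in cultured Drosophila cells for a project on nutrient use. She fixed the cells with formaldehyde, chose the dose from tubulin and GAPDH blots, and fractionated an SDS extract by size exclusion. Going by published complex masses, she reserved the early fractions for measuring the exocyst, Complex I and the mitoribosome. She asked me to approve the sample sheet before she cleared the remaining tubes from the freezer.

She should keep the late fractions, because they may contain most of her mitochondrial targets. Her blots establish that fixation worked in the cytosol, whereas her sample sheet assumes it worked everywhere. Any subunit lacking a covalent tether is released by SDS. In human cells, even strong fixation can leave the small mitoribosomal subunit and most of Complex I running as individual proteins while the exocyst survives. That is a slim basis for predicting fly behavior, but it warrants a check of complexes exposed to the matrix.

I would have her measure several subunits of each target across one complete separation, calibrated in SDS, and divide each peak's apparent mass by the mass of the single chain. Ratios clustered around one indicate release, however well the profiles correlate. She should then separate an unfixed extract under native conditions. If the assembly appears there, insufficient crosslinking is the likely cause, and the native profiles belong in her catalog. Selecting fractions by complex mass is justified only after the relevant compartment passes this check.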